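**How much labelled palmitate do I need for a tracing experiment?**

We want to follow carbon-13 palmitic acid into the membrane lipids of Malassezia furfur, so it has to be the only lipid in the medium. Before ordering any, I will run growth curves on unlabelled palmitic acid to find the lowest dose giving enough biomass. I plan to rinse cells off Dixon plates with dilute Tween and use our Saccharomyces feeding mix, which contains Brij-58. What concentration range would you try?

Try 0.5–1 mM, but deliver it in 1% Tergitol NP-40 (Nonidet P-40 is something else). Your Saccharomyces mix would spoil the titration. Once depleted of lipid, M. furfur shows no growth with Brij-58 even at 1 mM palmitic acid, and cutting back the detergent makes no difference. Any biomass you did get might be built from Tween or Dixon lipids, which are unlabelled. Tergitol allows efficient growth on palmitic acid without supporting growth itself.

Harvest in plain water, then deplete the cells at about 5 million per ml in minimal medium without lipid or detergent, shaking for three days at 33°C. Dissolve the acid at 5–10 mM in warm 10% Tergitol and filter it. Add warm stock and cells to fresh medium, each at one tenth of the final volume. Follow OD600 for 72 hours, blank each dose separately, and check by microscopy that the turbidity comes from yeast, because palmitic acid can aggregate.

Other strains may differ from the single one documented, so try yours in each carrier, with and without palmitate, before buying the label.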